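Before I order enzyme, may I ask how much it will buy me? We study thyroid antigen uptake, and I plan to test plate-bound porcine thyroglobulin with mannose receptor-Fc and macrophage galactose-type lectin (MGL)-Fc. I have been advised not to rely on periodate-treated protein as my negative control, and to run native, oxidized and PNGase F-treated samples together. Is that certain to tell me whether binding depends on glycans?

No. It will reveal effects specific to periodate, whatever their cause, but neither treatment makes sugar-free protein, so surviving binding does not establish glycan independence.

It is still the right design. On some plate-bound mollusk hemocyanins, oxidation increases MGL binding while PNGase F leaves it about unchanged, and both decrease mannose receptor binding. Whether thyroglobulin responds that way is unsettled, so assume no particular direction.

1. Split one stock into native, oxidized and digested portions. Think of the oxidized one as a chemically modified ligand.

2. Denature and digest the third portion with PNGase F. If denaturation aggregates it, use dissociating conditions, which keep hemocyanins soluble at the cost of leaving more glycan. Start by dialyzing 1 mg against 130 mM glycine, 2.5 mM EDTA, pH 8.6. Heat for 15 minutes at 60 or 100 °C, cool, and incubate with 2 μl enzyme for 24 hours at 37 °C. With this route, also prepare a dissociated sample without enzyme.

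3. Dialyze treated portions into Tris buffer, pH 7.2, containing 5 mM each of calcium and magnesium chloride. Coat every form at the same concentration overnight at 4 °C, then wash and block.

4. Apply each receptor-Fc at 1 μg/ml in TBS with 10 mM calcium chloride for two hours at room temperature. Wash and detect with enzyme-conjugated anti-IgG.

5. Compare each treatment with native protein, separately for each receptor.

6. Should oxidation increase MGL binding, repeat the native and oxidized wells with galactose, mannose or EDTA. Blocking by galactose and EDTA, with none by mannose, supports sugar recognition, though it does not prove that buried residues were uncovered. For a gain that resists blocking, the first thing to try is reducing residual aldehydes and retesting.

Order the enzyme, and put all three forms against both receptors on your first plate.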